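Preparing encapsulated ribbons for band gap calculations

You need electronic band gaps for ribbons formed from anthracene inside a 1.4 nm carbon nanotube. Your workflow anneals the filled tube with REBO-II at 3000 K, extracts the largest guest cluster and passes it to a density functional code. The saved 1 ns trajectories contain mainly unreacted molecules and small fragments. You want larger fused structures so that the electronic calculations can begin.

The usual shortcut is to strip hydrogen or greatly weaken its bonding, but this removes the edge caps that keep ribbons open. Your calculated gap may then belong to a cage, a tubelet or dangling bonds.

Regenerate the geometries before calculating anything electronic.

1. Preserve the full hydrogen inventory, and shift only the C–H attraction's exponent β from 1.4344 toward 1.54 Å⁻¹, which yields a bond of about 3.8 eV.

2. Anneal for 1 ns at 3000 K and minimize, sampling every hundredth from 1.50 to 1.57. Expect few values to work.

3. Export visually confirmed ribbons with plentiful hexagons, a mean deviation from the best-fit plane near 0.7 Å and a bound H/C ratio near 0.3. Include their edge hydrogens. Cluster size alone is insufficient.

4. Decrease β when bare carbon closes up, and increase it when hydrogenated pieces remain separate.

Dependence on initial packing has not been established, so compare gaps from several starts. Treat them as properties of plausible ribbons, because this adjusted potential cannot predict which product a real synthesis favors.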